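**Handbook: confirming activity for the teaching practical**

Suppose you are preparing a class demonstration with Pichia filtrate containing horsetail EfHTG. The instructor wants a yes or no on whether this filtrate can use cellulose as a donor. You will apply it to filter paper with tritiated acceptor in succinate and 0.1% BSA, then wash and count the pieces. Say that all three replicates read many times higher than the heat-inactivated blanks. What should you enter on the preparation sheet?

A hasty entry would go wrong if it turned these counts into a statement about how strongly the enzyme favours cellulose. EfHTG is considerably less active on paper with 0.1% BSA than with percent levels, while soluble donors are little affected, so cellulose-to-soluble ratios depend on the albumin. Here the instructor needs only a yes or no, and the signal is already clear.

1. Subtract the mean heat-inactivated blank from each replicate. This allows for label that stays on the washed paper without any help from active enzyme.
2. Note that all three corrected values are strongly positive. Their agreement is the evidence that the filtrate transfers cellulose to the acceptor.
3. Accept the assay as run. Low albumin reduces the paper signal, so it cannot explain away a positive, and a larger signal would give the same answer.
4. Write down the paper type and buffer as usual, so that the class can reproduce the reaction.
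5. Enter "Yes, uses cellulose as a donor" and set the filtrate aside for the practical.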